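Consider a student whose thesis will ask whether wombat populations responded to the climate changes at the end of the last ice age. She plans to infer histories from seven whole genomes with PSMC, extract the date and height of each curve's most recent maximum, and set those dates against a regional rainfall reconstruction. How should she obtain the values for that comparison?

The natural first move is to use one setting throughout, perhaps with the first interval split to suppress artifacts, and let a script find each maximum. Such a script will readily report a spurious one-interval spike as a population boom. Splitting can eliminate these spikes, but in another marsupial it can also generate them, which makes a check worthwhile for wombats.

Before extracting anything, she should overlay three otherwise identical runs per genome, using the undivided `"4+25*2+4+6"` alongside `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Any narrow peak that is missing from one of them stays out of the climate analysis. One that occurs in all three prompts a review of the sequence data and also stays out, unless a separate method corroborates it.

Matching, spike-free runs let her keep the default. Where runs conflict, she can take the curve least dominated by single intervals, while preserving rises that extend over several. The thesis should document that rule, each choice and the unused curves, and confirm any differences among wombats under a uniform pattern. She should then compare only the remaining broad features with rainfall.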